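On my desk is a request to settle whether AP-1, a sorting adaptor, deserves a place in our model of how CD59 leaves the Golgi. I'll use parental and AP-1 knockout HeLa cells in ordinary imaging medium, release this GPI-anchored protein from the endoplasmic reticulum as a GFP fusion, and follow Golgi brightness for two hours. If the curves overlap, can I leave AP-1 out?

All my cells would have intact microtubules. In HeLa, that hides the defect: AP-1 knockouts export GPI-anchored cargo almost normally, yet take 1.5 to 2 times as long as controls once microtubules are gone.

I'll therefore image both lines with and without 10 µM nocodazole, present from four hours before release onward, and compare half-times of decline from peak. Parental cells must keep exporting for that comparison to count. If the gap widens, or untreated knockouts sprout excess tubules, I'll report both conditions and examine cargo sorting before dropping AP-1.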